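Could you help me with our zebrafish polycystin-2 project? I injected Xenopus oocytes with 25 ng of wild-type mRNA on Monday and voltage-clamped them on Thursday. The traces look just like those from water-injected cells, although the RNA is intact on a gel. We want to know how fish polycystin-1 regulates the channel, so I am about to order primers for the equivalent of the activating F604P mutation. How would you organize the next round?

Stay with wild type, inject about 90 ng per oocyte, and record the following Monday, on day 7, beside water-injected cells of the same age. Polycystin-2 alone can give measurable current after a week even when that dose gives nothing at days 3–5, so Thursday's traces settle little.

Hold off on the primers. Polycystin-1 can increase wild-type current yet decrease inward F604P current, so the mutant could reverse your conclusion.

These conditions come from one laboratory and may not transfer to zebrafish protein. Check 30–120 ng on days 5 and 7.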